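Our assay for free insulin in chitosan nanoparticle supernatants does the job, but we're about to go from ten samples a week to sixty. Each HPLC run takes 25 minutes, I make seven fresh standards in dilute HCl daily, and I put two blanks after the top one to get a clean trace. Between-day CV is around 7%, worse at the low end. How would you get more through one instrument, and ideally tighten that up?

I'd shorten the run and cut the calibration overhead. Sixty samples take 25 hours now, but only 10 with a 10-minute method, which fits two overnight batches.

1. Use a 50 × 4.6 mm core-shell C18 at 1 mL/min and 35 to 40 °C. Start with 25 to 45% acetonitrile in 0.1% TFA over five minutes, wash for one and re-equilibrate for four. Detect at 214 nm.

2. Tackle adsorption, a likely source of your low-end scatter. Use low-bind tubes and polypropylene vials, and try 20% acetonitrile in 0.01 M HCl as the final solvent for standards and samples.

3. Freeze single-use aliquots of a 1 mg/mL stock at −80 °C to remove daily weighing error. Thaw on the day and cool the autosampler, since insulin deamidates in acid.

4. Run five standards per batch, with independent low and high checks every ten to fifteen samples. Try 1/x² weighting, which may improve the low end even on your existing data.

5. Wash the needle with 30 to 50% acetonitrile containing 0.1% TFA, and lower the top standard if samples allow. Drop the second blank once the first is consistently clean.

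Before switching, run ten samples both ways and check spike recovery in blank chitosan supernatant. If you can't change columns, trim your gradient to the region around insulin. Either way, fit a guard, because six times the chitosan will foul the inlet sooner.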